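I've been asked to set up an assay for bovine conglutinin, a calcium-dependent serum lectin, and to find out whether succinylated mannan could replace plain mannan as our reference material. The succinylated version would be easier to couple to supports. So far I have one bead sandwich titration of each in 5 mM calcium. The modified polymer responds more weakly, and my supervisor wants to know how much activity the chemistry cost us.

Succinylation adds carboxylates, so my two polymers may respond differently to the buffer. My first thought is that calcium is plentiful, since 100 ng/mL of a polymer carrying 1 mmol/g supplies just 0.1 µM carboxylate. But that only excludes depletion. Human mannan-binding lectin can still give oxidized mannan an unfairly low reading at 5 mM, with partial recovery from 30 mM upward. I don't know whether that carries over to my pair.

I'll repeat both dilution curves at 5, 30 and 100 mM calcium, using matching washes, detection buffers and blanks. For each level, I'll find the concentrations giving one shared, unsaturated signal above blank and divide succinylated by plain. If that ratio shrinks while the plain curve holds still, I was blaming the chemistry for something partly reversible. I'll quote the ratio at the lowest level where it settles, alongside the whole series.

I'll also compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl. Their ionic strengths match, so equal recovery would point to general charge screening.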